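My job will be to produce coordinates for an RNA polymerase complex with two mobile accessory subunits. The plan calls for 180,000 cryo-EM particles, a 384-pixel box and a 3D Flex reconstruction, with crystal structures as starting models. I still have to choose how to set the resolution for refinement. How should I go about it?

Any figure I quote will come from two estimates agreeing, and these two have shared machinery behind them. Whatever that machinery gets wrong, it can get wrong twice. It's like confirming a bacterial gene by sequencing its PCR band: stray DNA satisfies both tests, although the isolate lacks the gene.

For me, the common input is the deformation model behind both half-maps. It probably can make their noise match, and if that happens mainly in solvent, a tightly masked Fourier shell correlation won't warn me. I'd refine too finely and believe the side chains.

I need a reference that never used that model, so I'll keep a gold-standard focused refinement and read both unmasked curves to Nyquist. If the flexible one is clean and the density is better, I can use its local resolution. If it alone has a late bump or plateau, I'll use that map only for the accessory subunits, filtered well short of the affected range. I'll dock their crystal structures with distance restraints, ignore their side chains, and refine the complete model against the focused map with reference restraints on.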